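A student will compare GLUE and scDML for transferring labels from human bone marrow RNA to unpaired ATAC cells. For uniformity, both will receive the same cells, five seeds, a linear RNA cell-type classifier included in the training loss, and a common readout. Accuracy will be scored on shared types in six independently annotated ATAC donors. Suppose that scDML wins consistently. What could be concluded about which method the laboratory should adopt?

The design makes the same alteration to each competitor, pushing a joint space to separate classes known for only one of its inputs. Identical treatment need not be neutral. Such pressure can impair the match between inputs, probably by organizing the space around contrasts that the unlabeled one doesn't share, and models differ in how they respond.

The directions have to be known from experience: scDML gains substantially from RNA supervision, whereas GLUE tends to lose accuracy, even on shared types. The comparison is therefore tilted toward scDML. It would rank these two supervised versions, but could lead the laboratory to reject GLUE without ever having run it at its best.

An added RNA classifier fails to help most methods, so it must be validated for each one on ATAC cells. The student should begin with both methods unsupervised, assigning labels afterward from 30 nearest RNA neighbors. Cross-entropy can then be added at several weights, with the five seeds and readout unchanged. Three donors should be used to choose each method's weight, and three to measure balanced accuracy. Each method retains supervision only if it beats its own zero-weight control by more than seed variation, and the laboratory should choose between the versions that remain.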